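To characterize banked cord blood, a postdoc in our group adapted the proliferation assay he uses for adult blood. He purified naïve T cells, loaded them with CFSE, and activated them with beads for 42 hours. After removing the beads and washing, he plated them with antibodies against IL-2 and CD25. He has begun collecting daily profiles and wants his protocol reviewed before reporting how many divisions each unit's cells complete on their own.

Shutting off IL-2 is the customary way to isolate programmed division, but it also removes survival support. The average becomes unreliable on the very days that should reveal its ceiling.

He should repeat the assay with 31.6 U/mL human IL-2 on top of anti-IL-2 (MQ1-17H12, 5 µg/mL) and basiliximab (1 µg/mL). In briefly activated human naïve cells, this combination limits death while barely affecting division, even though the cytokine outstrips neutralization. From absolute live counts at washout and on the next four days, he can compute founder equivalents, C_i = N_i/2^i, for generation i. The reportable value is the peak of Σ(i × C_i)/ΣC_i.

Cord cells may respond differently, and the doses derive from a single group's work. He should first confirm that, against antibodies alone, added IL-2 preserves more founders, leaves Myc falling similarly, and gives equal mean divisions while both cultures are countable. If it drives division, he should decrease it. Comparing survival between units also requires untreated wells, since these additives can obscure differences in IL-2 output.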